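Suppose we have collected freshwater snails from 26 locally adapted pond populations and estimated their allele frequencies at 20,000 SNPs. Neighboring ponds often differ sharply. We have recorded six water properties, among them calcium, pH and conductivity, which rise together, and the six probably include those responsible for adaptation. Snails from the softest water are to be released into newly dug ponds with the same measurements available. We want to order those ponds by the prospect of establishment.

Selection shifts frequencies along standardized environments X, giving Y = XBᵀ + structure + noise. An environmental move d therefore implies frequency mismatch Bd, whose mean square over L SNPs is the geometric offset, dᵀBᵀBd/L. Smaller mismatch favors establishment.

Estimating B jointly gives error covariance roughly proportional to (XᵀX)⁻¹, which grows with correlation and scarce populations. Squaring turns that error into spurious offset.

Fitting one latent factor mixed model per variable avoids this inversion, at the price of double-counting. So stack those separate coefficients as B's columns. Only simulations support this trade, so check rank stability by dropping each pond.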